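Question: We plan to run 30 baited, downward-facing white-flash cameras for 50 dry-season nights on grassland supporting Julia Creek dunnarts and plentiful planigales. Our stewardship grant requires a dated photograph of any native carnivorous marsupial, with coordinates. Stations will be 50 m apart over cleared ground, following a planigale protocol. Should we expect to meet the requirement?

Best answer: You have a protocol tuned to one species at a site holding two. Rates carried between groups can promise too much, as when a gene delivery dose set on ordinary cells barely reaches cells lacking the main receptor. Indeed, such cameras can detect Julia Creek dunnarts about a tenth as often per night as box traps. Results vary between teams, so anyone interpreting a dunnart blank should check that species' rate at occupied sites, whatever else was photographed.

That error, however, needs a conclusion about the poorly detected animal. Your grant accepts any carnivorous marsupial, and planigales qualify. They are also the animals your protocol was built for.

So yes, expect to succeed. At a rough rate of one planigale event per 125 camera-nights, your 1,500 should yield about a dozen. Run the cameras as planned and submit a clear photograph.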